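Two nicks, one at each end of a row of repeated genes, can coax yeast into adding copies. Make both nicks strong, however, and the gain can be smaller than with one weaker partner, possibly because simultaneous breaks defeat repair. More broadly, a method that works through damage can be given too much of it.

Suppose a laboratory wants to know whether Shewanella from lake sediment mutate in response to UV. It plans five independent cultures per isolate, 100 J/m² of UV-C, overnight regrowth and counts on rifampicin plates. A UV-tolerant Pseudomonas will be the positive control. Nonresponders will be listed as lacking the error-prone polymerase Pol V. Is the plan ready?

This method also relies on injury, at one high level, where harm may swamp the useful response. UV replaces the nicks and mutants replace the extra copies, so mutability could be underestimated. A tolerant control would give no warning.

In pseudomonads, little or no induction at 100 J/m² can become 5- to 60-fold at 5 J/m², probably through better survival. Even strains with several Pol V operons can be UV-sensitive. Whether Shewanella behaves alike needs testing, so add 2, 5, 10 and 20 J/m², with unirradiated controls and immediate survival counts. Treat high-dose negatives alone as inconclusive, and leave claims about Pol V to genetic evidence.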